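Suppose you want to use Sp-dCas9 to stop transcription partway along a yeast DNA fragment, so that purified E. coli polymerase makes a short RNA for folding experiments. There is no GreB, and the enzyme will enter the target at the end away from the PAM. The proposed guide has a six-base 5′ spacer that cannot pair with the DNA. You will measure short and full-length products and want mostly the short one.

**1. Can you simply use the proposed guide, since it targets correctly?**
That is tempting, but an unpaired six-base tail increases PAM-distal read-through, although PAM-proximal blocking survives. Remove it.

**2. How can you tighten the stop?**
Add the reverse complement of the tail-free guide's first six or seven bases to its 5′ end. This likely bridges the DNA bubble, and it lowers leakage from about 40% to 10% without GreB.

**3. Will those numbers apply to yeast DNA?**
Both effects are established at just one target. Compare plain and repeat guides on your fragment, and use whichever gives less full-length RNA.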